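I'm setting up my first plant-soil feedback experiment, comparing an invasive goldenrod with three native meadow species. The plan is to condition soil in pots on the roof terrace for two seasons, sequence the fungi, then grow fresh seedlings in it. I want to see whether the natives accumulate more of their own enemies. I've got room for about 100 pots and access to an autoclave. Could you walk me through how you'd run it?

I'd condition soil with each species separately, then use it to inoculate a common sterilised soil, which limits nutrient differences that can mimic enemy effects.

Collect fresh topsoil from an uninvaded meadow and plant eight 3 to 5 litre pots per species, using seedlings from surface-sterilised seed. Randomise them on raised mesh, spaced against splash. Roof pots bake and freeze, so arrange drip irrigation, shade their sides and insulate them over winter. Remove goldenrod flowers before they seed. Record moss, liverwort and weed cover in every pot as you weed, since moss readily colonises outdoor pots and is easily left behind.

At harvest, weigh the plants and freeze soil and washed fine roots from every pot, along with starting soil saved earlier. Sequence ITS2 with extraction blanks and assign guilds using FungalTraits. This misses oomycetes such as Pythium, so keep spare DNA. Refrigerate the inoculum and use it within two weeks. Above all, keep each pot's soil separate, because pooling destroys your replication.

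Autoclave the background soil for an hour at 121°C on two consecutive days, rest it for two weeks, and mix in 10% inoculum in one litre pots. Grow each native in its own and goldenrod's soil, and goldenrod in all four. Those ten combinations with eight replicates take 80 pots. Use the other 20 for five per species with autoclaved own-soil inoculum. If comparisons among natives matter too, run all 16 combinations with six replicates instead, sacrificing the sterile controls.

Test germination months ahead, since many meadow species need cold stratification. Transplant one seedling per pot, record its starting height, and harvest after 10 to 12 weeks, scoring root lesions before drying and weighing.

Analyse log biomass with conditioning pot as a random effect, comparing own with other soil for each species. Your hypothesis predicts that natives suffer more in their own soil than goldenrod does, and improve when it is sterilised. Sequencing then supplies suspects, which you could confirm by isolation and reinoculation. The "plant pathogen" label also covers parasites of mosses and weeds, so check the known hosts of the taxa driving any difference, and compare results with and without the dominant taxon and any specialists on other plants.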